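**Phenotyping receptor knockouts**

A hasty reader, seeing a protein-destroying drug work equally well after losing its grip on one of two enzymes, would call that enzyme idle. Yet the altered drug probably builds up more inside cells and makes up the loss through the remaining enzyme.

Likewise, two contacts hold the protein vinculin closed. Weaken one, and it still won't form droplets with its partner talin, although weakening both allows them. In each case, a second support preserves the outcome and hides the first one's role.

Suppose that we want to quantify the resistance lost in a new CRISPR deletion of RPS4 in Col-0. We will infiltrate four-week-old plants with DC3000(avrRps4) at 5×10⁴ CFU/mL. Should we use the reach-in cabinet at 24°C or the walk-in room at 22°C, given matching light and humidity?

Resistance also has more than one support. RPS4 corresponds to the disabled enzyme or contact, and a backup involving SNC1 to the surviving one, so the deletion could appear harmless. This backup may yield to slight warming alone: the knockout can be resistant at 22°C but fully susceptible at 24°C. Results elsewhere are mixed, so verify this here.

1. Grow and infect in the 24°C cabinet, logging temperature at leaf height.
2. Give both genotypes avrRps4 and empty-vector bacteria, counting on days 0, 2 and 4.
3. Confirm that wild type remains protected.
4. If both genotypes are equally protected, retest slightly warmer before recording redundancy.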